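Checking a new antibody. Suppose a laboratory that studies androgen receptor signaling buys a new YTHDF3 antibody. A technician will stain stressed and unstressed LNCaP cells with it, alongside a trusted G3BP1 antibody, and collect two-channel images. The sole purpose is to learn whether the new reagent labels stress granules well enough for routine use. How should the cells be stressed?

Use the laboratory's standard high-dose arsenite treatment and fix once, at the usual time. An antibody check needs plentiful, obvious granules, and strong stress supplies them.

Dose and timing need more care when the question is whether the androgen receptor contributes to assembly. In LNCaP cells given enzalutamide plus mild arsenite, receptor siRNA causes a lag that fades by 75 minutes and disappears above about 100 µM arsenite. That comparison calls for mild combined stress and early sampling. The technician, however, is comparing two stains within the same cells, so there is no difference in assembly speed for a high dose to conceal.

Stain stressed and unstressed coverslips together and image them with identical settings. Include single-antibody coverslips to check for bleed-through, and one without primary antibodies to assess background. Confirm in the G3BP1 channel that granules have formed, and then inspect the new channel. Accept the antibody as a granule marker if its signal concentrates in those granules after stress and is largely diffuse without stress.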